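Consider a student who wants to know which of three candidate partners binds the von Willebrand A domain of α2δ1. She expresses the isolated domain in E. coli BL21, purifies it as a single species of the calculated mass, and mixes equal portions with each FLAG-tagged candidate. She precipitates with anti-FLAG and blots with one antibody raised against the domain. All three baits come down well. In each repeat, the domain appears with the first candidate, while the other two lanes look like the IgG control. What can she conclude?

She can conclude that the domain associates with the first candidate and shows no detectable association with the others under these conditions.

Before accepting an empty lane, we should ask whether it could hold a form of the protein that our antibody cannot see. With α2δ1 from tissue, it could. An internal antibody can detect the input and the pool bound to NR2A yet miss the pools recovered with other NMDA receptor subunits. Different glycosylation is a possible explanation, though the evidence is limited. For tissue samples, we would therefore score every precipitate with antibodies to the α2 N terminus and δ1.

Now look at where her protein came from. BL21 does not add N-linked sugars, and her preparation is one species of the expected mass. Every tube received the same unmodified polypeptide. There are no differently modified pools for the partners to choose among, so an antibody that recognizes the denatured domain in one lane will recognize it in the next. Her single antibody is enough.

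She should finish in the ordinary way. First, she runs the input, the IgG control and equal fractions of the three eluates on one gel. Second, she checks the transfer and takes an unsaturated exposure. Third, she subtracts the control signal from each domain band and divides by the corresponding FLAG signal to allow for bait recovery. Fourth, she uses a dilution series of the purified domain to establish how little she could have detected. Finally, she compares the corrected values across her independent repeats.

Her report should carry the usual qualifications. A weak interaction may not survive washing, and an isolated bacterial domain may behave differently from the complete protein in a neuron. Within those bounds, the preference on her blot stands.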